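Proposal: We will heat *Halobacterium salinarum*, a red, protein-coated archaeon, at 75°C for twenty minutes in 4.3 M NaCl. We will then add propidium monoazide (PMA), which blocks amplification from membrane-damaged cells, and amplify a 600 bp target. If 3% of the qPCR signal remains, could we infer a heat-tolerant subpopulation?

Review: This assay needs a reagent to cross a covering. Whatever a reagent cannot reach will seem unresponsive, much as deep cells in whole flatworms label poorly for RNA until a clearing solution improves access, possibly by loosening tissue. Here the protein coat, or S-layer, probably shelters dead cells' DNA, and salt also weakens PMA. A completely killed culture can therefore yield your 3%.

Please disaggregate the coat in a buffer that live cells tolerate: 2 M NaCl, 25 mM KCl and 15% sucrose, with 5 mM EDTA for ten minutes before adding PMA. Keep the long target, since strong suppression requires both. Claim survivors only above the killed control's background, with PMA delaying that control by at least ten cycles and live cells hardly at all.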